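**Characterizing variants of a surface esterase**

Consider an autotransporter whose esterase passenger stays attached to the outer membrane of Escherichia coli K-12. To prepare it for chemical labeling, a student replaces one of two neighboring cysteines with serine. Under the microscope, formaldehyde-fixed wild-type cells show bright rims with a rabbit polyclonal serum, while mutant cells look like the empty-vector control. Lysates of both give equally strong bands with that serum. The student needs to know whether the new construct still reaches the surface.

Most people would first repeat the staining with more serum and, if the cells stayed dark, blame export. Repetition cannot settle the question. A substitution can leave a passenger exported and working yet abolish staining, apparently by changing its fold and hiding the few accessible epitopes. Denaturation exposes epitopes, so the blot looks normal. The evidence for this is narrow, and each dark variant needs its own test.

Ask instead whether a protease can reach the passenger. Incubate unfixed cells at 10^9 per mL with 20 µg/mL proteinase K at 37°C, choosing a time that removes wild-type passenger but preserves a protease-sensitive periplasmic protein. Stop the reaction and blot treated and untreated samples with the same serum. Loss of the mutant band indicates export, however dark the cells were.

Seek confirmation by staining for a triple FLAG tag placed near the passenger's C terminus, away from the substitution. Conclude that export has failed only if the tag is also undetectable at the surface and the passenger resists digestion until the cells are permeabilized.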